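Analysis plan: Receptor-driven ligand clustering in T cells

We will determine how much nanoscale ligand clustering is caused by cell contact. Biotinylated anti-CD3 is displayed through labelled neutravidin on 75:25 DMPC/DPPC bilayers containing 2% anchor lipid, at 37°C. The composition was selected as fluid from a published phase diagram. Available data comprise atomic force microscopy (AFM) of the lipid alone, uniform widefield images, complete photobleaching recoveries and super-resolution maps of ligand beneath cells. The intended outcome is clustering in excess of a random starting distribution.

Complete recovery shows that a membrane's fluid is connected, but connected fluid can surround gel islands below optical resolution. Neutravidin attachment can apparently generate such islands a few degrees above the bare lipids' melting range. Our existing data therefore cannot justify a random baseline, and we could credit cells with structure that preceded them.

1. We will prepare the working mixture, neighbouring compositions and pure DMPC as a fully fluid reference. Support, anchor content and temperature will match, and fluorescence will confirm similar protein loading.

2. As the highest priority, we will scan fields about 3 µm wide by AFM at 37°C, add protein in the liquid cell at assay loading, wait about an hour and rescan.

3. We will bleach labelled protein on every composition. Mobile fraction will be R = (final − postbleach)/(prebleach − postbleach). Diffusion will be D = 0.224w²/t, for a brief, uniform circular bleach with radius w and recovery half-time t.

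4. We will plot both quantities against composition to locate the fluid plateau. Plateau D with R near one will count as consistent with one phase. A reproducible drop in D, even of only 10–20%, with R near one will suggest obstacles. Declines in both will indicate that the fluid is losing connectivity.

5. To distinguish domains from protein clusters, we will scan coated DMPC and test whether features vanish on warming and return on cooling.

6. If domains appear, we will repeat the cell experiment well inside the plateau. Existing maps will be described as total clustering on connected fluid that may contain gel nanodomains. If the checks support one phase without protein clusters, we will retain the random baseline.

Support for this effect is limited to one lipid pair and linker. Gel identity is inferred and the mechanism is unknown, so our own measurements will set the composition boundaries.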